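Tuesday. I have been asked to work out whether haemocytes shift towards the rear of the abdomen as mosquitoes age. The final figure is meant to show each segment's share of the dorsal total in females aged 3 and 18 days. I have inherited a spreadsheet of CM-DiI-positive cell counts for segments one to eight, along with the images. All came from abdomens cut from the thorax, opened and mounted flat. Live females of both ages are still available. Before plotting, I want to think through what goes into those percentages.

Each share is a segment's count divided by the sum of all eight, so an error in one segment reaches every percentage. Segment one is the weak point. Removing the abdomen tears flight muscle, which then absorbs CM-DiI and outshines neighbouring haemocytes. That would shrink the first share and inflate the others, and I cannot assume it does so equally at both ages.

I therefore need fresh counts from uncut animals.

1. I will inject roughly 75 µM CM-DiI with 0.75 mM Hoechst 33342 in PBS, through a small puncture away from the areas to be scored.
2. I will keep the females alive at 27°C for 20 minutes, then anaesthetise them with cold.
3. I will secure each one whole on a slide, back uppermost and wings aside, with the thoraco-abdominal junction exposed and no pressure on the thorax.
4. Straight away, I will focus through the dorsal cuticle and count each segment between fixed landmarks, checking nuclei where I can see them.
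5. Only then will I dissect a subset of each age and recount. For each female, loss = intact count − dissected count. I will also note any muscle fibres that have become bright. Segment eight is a useful reference, since it should change little.

Darker cuticle or stronger autofluorescence at one age could also mimic a shift, so I must check how clearly cells show in each group. Deep cells may escape me in both.

The figure will use shares calculated per female from the intact counts alone. The old counts far from the thorax remain useful as absolute numbers, but I have no established factor with which to repair segment one, so I will leave the old percentages out.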